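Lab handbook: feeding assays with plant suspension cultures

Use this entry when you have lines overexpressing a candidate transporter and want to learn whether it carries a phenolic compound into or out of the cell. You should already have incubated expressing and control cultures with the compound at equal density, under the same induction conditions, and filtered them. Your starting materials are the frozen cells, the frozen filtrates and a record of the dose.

1. Identify conjugates by comparing fed and unfed controls by LC-MS, because rapidly formed glycosides can hold most of the compound.
2. Quantify parent and conjugates against appropriate standards in both fractions. Parent alone can reverse your conclusion, since exporters can increase it while emptying the conjugate store.
3. Sum the moles for cells (C) and filtrate (M). Compare C + M with the dose, since unequal losses imitate transport.
4. Calculate C/(C + M) to measure overall retention. Values below controls, with more in the filtrate, indicate net export. The opposite indicates import.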